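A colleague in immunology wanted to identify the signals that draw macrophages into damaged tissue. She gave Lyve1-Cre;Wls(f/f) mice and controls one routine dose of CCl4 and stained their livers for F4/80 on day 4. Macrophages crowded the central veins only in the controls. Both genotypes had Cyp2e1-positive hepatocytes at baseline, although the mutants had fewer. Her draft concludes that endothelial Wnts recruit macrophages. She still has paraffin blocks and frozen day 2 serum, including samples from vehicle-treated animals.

These mice lacked endothelial Wls long before they received CCl4. Such animals can come through a single dose without detectable injury, so the macrophages may have had no dead tissue to respond to. The remaining Cyp2e1 does not rescue the argument, because positive cells do not necessarily die. They may activate too little CCl4, although that explanation is untested.

I recommend the following work before she makes any claim about recruitment.

1. Assay the stored serum for ALT/AST and score necrosis in the blocks, comparing each genotype with its own vehicle group. If the mutants are at baseline, the missing infiltrate is no evidence of a recruitment defect. Absent glutamine synthetase (GS) cannot serve as proof of damage, because deletion also removes it.
2. Run a small pilot that includes a bleed before day 2. The evidence for protection is thin and leaves room for slight or brief injury.
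3. Repeat the experiment in Cdh5-CreERT2;Wls(f/f) mice, injecting CCl4 while zonation is still normal and then giving tamoxifen daily for three days. Handle Cre-only controls identically, and include both genotypes without CCl4.
4. Establish that day 2 ALT/AST rises are similar, and confirm the lesions histologically. Then count perivenous F4/80-positive cells on days 3–5. Since infiltration is her outcome, it cannot double as her evidence of equal injury. Recruitment may also begin before deletion takes full effect, so a normal count would not exclude an early role for Wnts.
5. To follow recovery as well, map GS, Cyp2e1 and E-cadherin near days 5, 7 and 15, treating perivenous E-cadherin as abnormal only if it persists.

Any conclusion will concern endothelium broadly, because this driver cannot separate sinusoids from central veins. If she tries another zonation mutant, she must measure its initial injury too, since damage may be merely reduced or entirely unchanged.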